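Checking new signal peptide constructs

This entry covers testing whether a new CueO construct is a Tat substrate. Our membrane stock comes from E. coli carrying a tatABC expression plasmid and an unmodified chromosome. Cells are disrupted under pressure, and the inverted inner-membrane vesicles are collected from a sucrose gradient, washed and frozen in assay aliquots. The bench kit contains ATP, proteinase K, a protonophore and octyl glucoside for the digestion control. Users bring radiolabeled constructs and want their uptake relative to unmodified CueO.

These vesicles are still native membranes when transport takes place, since octyl glucoside enters only afterward in a control tube. Had they been solubilized and reconstituted, they would be short of the glycolipid MPIase and would need it restored by liposome fusion. Here it remains in the bilayer, and the unmodified cdsA gene allows its normal increase during TatABC overproduction. The ordinary assay applies, with no supplement.

1. Thaw enough of one vesicle batch for all constructs. A shared batch keeps differences between membranes from being mistaken for differences between signals.
2. Reserve a measured portion of each precursor. Labeling varies, so every construct needs its own input lane.
3. Combine precursor and vesicles with 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system, and leave for 45 minutes at 37°C. The resident F0F1 uses ATP to build the proton motive force that drives uptake.
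4. Include a protonophore tube, a twin-lysine version of the construct, and vesicles from a Tat deletion strain. Genuine Tat transport should be lost in all three.
5. Add proteinase K to 0.5 mg/mL for 20 minutes at 25°C. This removes protein stuck to the outside, which simple pelleting would count as imported.
6. Digest a duplicate in octyl glucoside. Anything surviving after the membranes dissolve is resistant in its own right and cannot be credited to transport.
7. Precipitate with trichloroacetic acid and separate by SDS-PAGE. The acid stops digestion and concentrates the sample.
8. Sum the protected mature and precursor bands, then divide by input after scaling for the amounts loaded. Both forms count because cleavage can lag behind entry.
9. Divide each construct's value by that of unmodified CueO from the same run. Absolute uptake is normally low, so this ratio is the useful figure.

Record a construct as a Tat substrate when its protection is reproducible and collapses in the controls.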